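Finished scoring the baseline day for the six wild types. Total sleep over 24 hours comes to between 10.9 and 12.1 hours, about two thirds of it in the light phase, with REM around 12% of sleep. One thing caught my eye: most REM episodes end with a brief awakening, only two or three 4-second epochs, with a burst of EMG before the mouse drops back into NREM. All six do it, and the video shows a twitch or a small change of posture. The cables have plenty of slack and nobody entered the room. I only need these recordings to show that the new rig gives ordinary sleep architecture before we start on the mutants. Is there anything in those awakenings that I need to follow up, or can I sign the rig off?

You can sign the rig off. Mice normally end REM episodes with a brief awakening, and 8 to 12 seconds of EMG activity with a twitch or posture shift before returning to NREM is just what you'd expect. Your total sleep, light-phase share and REM proportion are all ordinary too.

Before starting the mutants, write down how you score these events, for example counting wake of 16 seconds or less as a brief awakening, and apply the rule to both genotypes with the scorer blinded. That choice affects bout counts and lengths, so it matters for any comparison of fragmentation. Keep the same filter, gain and tether habituation settings, and save a few of these transitions as scoring examples.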